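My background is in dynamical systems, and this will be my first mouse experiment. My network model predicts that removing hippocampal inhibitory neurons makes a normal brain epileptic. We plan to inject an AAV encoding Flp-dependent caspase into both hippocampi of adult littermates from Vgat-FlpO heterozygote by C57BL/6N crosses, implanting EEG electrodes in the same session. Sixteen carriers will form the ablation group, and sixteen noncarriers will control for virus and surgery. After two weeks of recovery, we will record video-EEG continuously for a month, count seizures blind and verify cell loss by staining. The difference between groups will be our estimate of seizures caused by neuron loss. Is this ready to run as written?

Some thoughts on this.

The subtraction estimates the effect of neuron loss only if carriers and noncarriers would have equal seizure rates without ablation. Littermates balance background and rearing, and identical injections and electrodes cover viral toxicity and surgical injury. Blind scoring handles observer bias, while staining should reveal failed ablation or substantial leaky killing in controls.

What remains is that every ablated mouse carries the driver allele and no control does. Using noncarriers treats that allele as an inert label. Here, though, FlpO is inserted into the gene for the vesicular GABA transporter, which inhibitory neurons need to load their transmitter. Even an insertion designed to preserve the coding sequence can reduce expression, and that would weaken inhibition throughout the brain and throughout development. Having one normal copy lessens the concern, but mice can look healthy while having a low seizure threshold or occasional electrographic seizures. Injection and electrode injury could also affect such a brain more strongly.

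I don't know that this line is seizure prone, but the possible defect lies in the very mechanism under test and would mimic the predicted result. In dynamical terms, the carriers might start closer to the transition, or already beyond it, whereas the claim concerns a normal brain. Staining for cell loss wouldn't resolve that.

The two week gap could miss the earliest seizures as caspase expression rises. That matters for describing onset, but a month of continuous recording is reasonable for detecting persistent epilepsy. It does mean, however, that there is no recording of intact carriers anywhere in the design.

So I wouldn't run it quite as written. I would add a comparable group of carriers, randomly assigned to a matched Flp-dependent fluorophore virus with identical surgery and EEG, and use ablated versus intact carriers as the primary estimate. If intact carriers are as quiet as noncarriers, the claim about a normal brain becomes much more credible.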